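One changed base under a primer can make four gene copies read as three. The affected copy fails to amplify, so every replicate gives the same tidy, wrong integer. Any count made after copying can omit a class of molecules while looking entirely precise.

**Exercise**

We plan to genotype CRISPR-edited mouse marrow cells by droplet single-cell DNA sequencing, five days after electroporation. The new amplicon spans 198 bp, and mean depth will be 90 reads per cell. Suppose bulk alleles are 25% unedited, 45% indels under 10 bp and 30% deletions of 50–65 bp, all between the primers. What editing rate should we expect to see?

**Solution**

Several kinds of template will be amplified and then tallied. If one kind is recovered inefficiently, it reads low on every repeat. The large deletions, leaving products of 133–148 bp, could be our fourth gene copy, making editing look weaker than it is.

The match is imperfect, because inspecting primer sites would reveal nothing here. Short droplet amplicons can undercount deletions beyond about 40 bp with those sites intact, possibly through poor recovery of small products. The evidence is narrow, so for this mouse panel it remains a suspicion.

Plan on about 45%, the small-indel frequency, which assumes missed alleles are scored as unedited. If they are excluded instead, the figure is 45/70, or 64%. Size the experiment on 45% until a pilot, comparing bulk and single-cell deletion lengths in the same marrow sample, shows that the large deletions come through.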